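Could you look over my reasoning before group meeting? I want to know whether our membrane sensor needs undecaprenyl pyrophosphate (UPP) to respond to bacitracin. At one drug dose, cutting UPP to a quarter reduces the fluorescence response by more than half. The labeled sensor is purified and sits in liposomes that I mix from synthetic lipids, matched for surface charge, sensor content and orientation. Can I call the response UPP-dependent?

Yes. A weaker signal misleads when cells overproduce a target-consuming enzyme, which can disturb a whole pathway. You set UPP by mixing lipids, so that cannot happen here.

Keep your direct comparison. Subtract each preparation's drug-free reading, then report the ratio of low-UPP to high-UPP responses with a confidence interval across independent preparations. Conclude that UPP supports the response in these liposomes. Findings on such sensors differ among labs and may not carry over, so check that yours repeats with a fresh protein batch.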